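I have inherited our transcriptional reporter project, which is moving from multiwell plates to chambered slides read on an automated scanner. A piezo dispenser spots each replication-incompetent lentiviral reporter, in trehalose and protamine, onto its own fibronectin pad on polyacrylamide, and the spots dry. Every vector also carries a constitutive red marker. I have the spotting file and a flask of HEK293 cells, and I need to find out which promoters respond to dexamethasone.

The scanner knows reporters only by their coordinates, so a responsive construct on the wrong pad could give me a false hit. My instinct is to flush the chambers first and clear away floaters later. But the dried material should mostly stay on its pad unless I disturb it. Either flush could spread it, perhaps directly or on cells that have hardly gripped. Floaters cannot colonise the gel anyway.

So I will skip both flushes. Slides will wait on ice and get cells on spotting day, eased in with complete medium to about 40% confluence. I will set a 30-minute timer, leave them still at room temperature, and then incubate them with that medium still in the chambers. Treatment and scanning can happen on days two to three.

I also want empty pads, where red cells over all cells will give my contamination estimate. This advice rests on thin evidence, and my chambers are a new format, so I will flush one spare slide from the batch and see how it compares.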